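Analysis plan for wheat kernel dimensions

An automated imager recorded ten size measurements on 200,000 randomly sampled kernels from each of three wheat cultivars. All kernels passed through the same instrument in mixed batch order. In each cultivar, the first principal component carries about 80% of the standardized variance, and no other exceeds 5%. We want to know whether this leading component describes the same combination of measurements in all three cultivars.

Comparing separate PCAs can understate sharing when each solution absorbs appreciable sampling noise, or when rotating several components mixes common patterns with specific ones. In those circumstances, one would fit the groups jointly with some loadings held identical and examine the lost fit. Here, each cultivar has one dominant component estimated from 200,000 kernels. Its sampling error will be negligible, and a single component needs no rotation. We will therefore use the ordinary comparison.

1. We will remove records flagged as touching or incompletely imaged kernels, using the same rules for every cultivar.

2. We will center each measurement and scale it to unit variance within its cultivar, so that units and average kernel size do not drive the comparison.

3. We will fit a PCA to each cultivar and retain the first component, unrotated. Because its sign is arbitrary, we will orient it so that kernel area loads positively.

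4. For each of the three cultivar pairs, we will compute Tucker congruence between loading vectors a and b as Σaⱼbⱼ / √(Σaⱼ² × Σbⱼ²), summing over the ten measurements.

5. We will confirm precision by randomly halving each cultivar's records and comparing the loadings of the halves. Their congruence should be practically 1.

6. We will describe the component as essentially the same across cultivars if every pair reaches .95. A lower value will be read as a real difference, since estimation error is too small to explain it.

7. We will report the three coefficients, the variance explained, and the loadings side by side. Vectors with all-positive loadings tend to have high congruence, so this display will let readers see any individual measurement that behaves differently.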